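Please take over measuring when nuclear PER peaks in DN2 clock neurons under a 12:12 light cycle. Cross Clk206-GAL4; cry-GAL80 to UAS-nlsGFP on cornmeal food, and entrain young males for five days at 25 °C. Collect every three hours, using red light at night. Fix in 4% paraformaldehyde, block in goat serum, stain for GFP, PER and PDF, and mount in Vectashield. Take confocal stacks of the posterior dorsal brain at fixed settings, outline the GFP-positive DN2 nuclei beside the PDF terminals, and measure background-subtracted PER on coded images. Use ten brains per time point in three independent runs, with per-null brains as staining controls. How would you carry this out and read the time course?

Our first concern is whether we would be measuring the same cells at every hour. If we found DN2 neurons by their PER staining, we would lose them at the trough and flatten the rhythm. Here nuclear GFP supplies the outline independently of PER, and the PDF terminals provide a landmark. But does GFP mark only DN2s? GAL80 repression depends on its balance with GAL4 in each cell, so we cannot assume that every CRY-positive neuron goes dark. Suppose that other clock neurons, such as the s-LNvs and DN1as, stay labelled. That would matter if we were tracing fibres, which overlap in the dorsal brain, or pooling signal from all GFP-positive cells. We are instead outlining individual nuclei at a known position. The s-LNv somata lie ventrally, far from their terminals, and the DN1a somata lie anteriorly, so neither would be taken for a posterior nucleus beside the PDF terminals.

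The rest of the design protects the timing. Five days at constant temperature should entrain the flies, brief red light is unlikely to disturb PER, and the per-null brains will expose nonspecific staining.

I would go ahead as planned. We would average the DN2 nuclei within each brain, plot each run against time since lights-on, and compare the three maxima. We can report the result as the peak of nuclear PER in DN2s under this light cycle, resolved to roughly three hours.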